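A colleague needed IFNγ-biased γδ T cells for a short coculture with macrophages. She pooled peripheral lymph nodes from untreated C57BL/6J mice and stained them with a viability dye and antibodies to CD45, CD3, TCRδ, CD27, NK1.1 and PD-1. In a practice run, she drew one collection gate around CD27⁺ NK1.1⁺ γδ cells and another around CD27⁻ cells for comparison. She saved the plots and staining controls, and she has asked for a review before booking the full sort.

Her gates are appropriate, and she can book the sort.

An NK1.1 gate deserves a second look because the cells it favors depend on the mouse strain. In FVB/n lung and lymph nodes, NK1.1 is higher on CD27⁻, IL-17-biased γδ cells, especially the Vγ6⁺ cells of the lung. Someone using those mice should collect CD27⁺ cells without demanding NK1.1. Her animals, however, are C57BL/6J. In that strain NK1.1 is higher on CD27⁺, IFNγ-biased cells, so her two markers point toward the same population and the conventional reading holds.

She should carry out the sort in the ordinary way.

1. She should use the counts from her practice run to decide how many nodes to pool, since only part of the CD27⁺ population carries NK1.1.
2. She should select live, single lymphocytes that are positive for CD45, CD3 and TCRδ.
3. She should place the CD27 and NK1.1 boundaries with fluorescence-minus-one controls, each containing the whole panel except the antibody in question.
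4. She should collect CD27⁺ NK1.1⁺ cells for the coculture and CD27⁻ cells as the IL-17-biased comparison.
5. She should rerun a little of each fraction to check purity. The IFNγ-biased tube should hold few CD3-bright, PD-1-high cells, which would suggest Vγ6⁺ carryover.
6. She should stimulate spare cells with PMA, ionomycin and brefeldin A for three hours, then fix, permeabilize and stain them for IFNγ and IL-17A.

The last step is routine whenever surface markers stand in for function. Her gate enriches for IFNγ producers without capturing all of them, so she should describe the cells as IFNγ-biased in her records. Nothing in this experiment calls for a redesigned panel or for dropping NK1.1.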